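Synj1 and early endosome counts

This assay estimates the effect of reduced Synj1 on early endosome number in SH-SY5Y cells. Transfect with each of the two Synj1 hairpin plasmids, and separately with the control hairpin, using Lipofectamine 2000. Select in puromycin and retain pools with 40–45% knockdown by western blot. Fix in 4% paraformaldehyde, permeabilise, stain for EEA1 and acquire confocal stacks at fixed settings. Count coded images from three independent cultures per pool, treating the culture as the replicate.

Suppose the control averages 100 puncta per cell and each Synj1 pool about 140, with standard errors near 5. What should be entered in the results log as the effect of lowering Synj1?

Each Synj1 pool averages about 40 more EEA1 puncta per cell than the control, which is a 40% increase. With standard errors near 5 on each mean, the standard error of each difference is about 7. Three cultures per pool give roughly four degrees of freedom for each comparison, so the approximate 95% confidence interval is 20 to 60 extra puncta per cell. The increase is well beyond the variation between cultures, although its exact size is only loosely fixed.

A hairpin can alter endosomes by silencing an unintended transcript, so the attribution to Synj1 deserves a moment's thought. For that to explain these counts, two different sequences would each need an off-target effect that raised puncta number, and by about the same amount. That is unlikely, whereas similar knockdown producing similar increases is just what an effect of Synj1 predicts. The control pool went through the same transfection and puromycin selection, so those treatments do not account for the difference. Fixed acquisition settings and coded images keep the counting comparable, and using the culture as the replicate avoids overstating precision.

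The effect should be recorded at the knockdown actually achieved, with no scaling up to complete loss of the protein, because the response need not be linear. The two hairpins are listed separately against their shared control.

Result: Lowering Synj1 protein by 40–45% increased the number of EEA1-positive early endosomes in SH-SY5Y cells by about 40%, from 100 to about 140 per cell, with each of two hairpins (SEM about 5; n = 3 independent cultures per pool; approximate 95% confidence interval for each difference, 20–60 puncta per cell).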